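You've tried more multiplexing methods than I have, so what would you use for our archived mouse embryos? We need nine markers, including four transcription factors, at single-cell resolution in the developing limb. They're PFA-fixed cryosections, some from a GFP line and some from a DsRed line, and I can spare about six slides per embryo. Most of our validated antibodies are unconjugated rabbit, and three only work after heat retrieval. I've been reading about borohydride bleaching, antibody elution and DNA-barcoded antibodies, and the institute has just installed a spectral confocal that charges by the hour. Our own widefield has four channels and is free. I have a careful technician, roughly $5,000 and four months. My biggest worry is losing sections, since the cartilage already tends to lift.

I'd use cyclic staining with gentle chemical elution on your free widefield. Elution lets you reuse rabbit antibodies, whereas borohydride leaves them in place for the next secondary to find, and its bubbles can lift cartilage. Spend the first month piloting on spare tissue.

1. Test adhesion with mock cycles. Dry slides thoroughly, bake for 30 to 60 minutes at 55 °C and postfix for 10 minutes in 4% PFA. Use a stick-on imaging chamber to avoid removing coverslips.
2. Retrieve once, initially trying citrate at 80 °C for 30 to 40 minutes. Check all nine antibodies afterwards, and go hotter only if necessary.
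3. Image both lines before and after retrieval. Heat often quenches GFP, but DsRed can survive even boiling and borohydride, mimicking a red marker. This varies between labs, so compare unstained sections with treated non-transgenic tissue at your staining exposures. Unless a reporter falls to background, reserve its channel in every round, which may mean extra rounds. If you need a quenched reporter, use chicken anti-GFP or a non-rabbit anti-RFP last.
4. Plan four or five rounds with DAPI in each. Preassemble rabbit primaries with fluorescent anti-rabbit nanobodies so that two or three can share a round, checking against single stains for label swapping. Put weak transcription factors early, as the only rabbit antibody in their round, with a conventional far-red secondary.
5. Elute at room temperature following the published 4i protocol, including its imaging buffer, which stops light from crosslinking antibodies to tissue. Confirm removal with secondary alone.
6. Image at 20x or 40x, then register and segment on DAPI.

Allow roughly $2,000 for detection reagents, $1,000 for chambers and buffers, and the rest for replacement antibodies and contingencies. Per embryo, use two slides for the panel, one for controls and three as reserves.

If cartilage still lifts, split the markers into three smaller panels on adjacent sections, grouping those you need to see in the same cell. Pay for the spectral confocal if crowded nuclei won't separate or extra colours would save a damaging round. DNA barcoding is gentle on sections, but conjugating and revalidating nine antibodies would probably exhaust your budget.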